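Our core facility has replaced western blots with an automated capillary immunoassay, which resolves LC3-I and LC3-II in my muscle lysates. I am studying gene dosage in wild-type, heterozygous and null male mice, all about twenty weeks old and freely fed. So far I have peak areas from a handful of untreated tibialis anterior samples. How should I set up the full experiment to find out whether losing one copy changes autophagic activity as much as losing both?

A peak area, like a band, measures the LC3-II present at one moment. To learn about turnover, restrict clearance with colchicine and measure the gain over vehicle. Changing the detector does not remove the need for that gain to occur in the mouse.

Start, therefore, with wild types eating normally. Inject vehicle or colchicine at 0.4 mg/kg intraperitoneally, repeat 24 hours later, and take the tibialis anterior 48 hours after the first injection. Most often LC3-II increases and genotypes can be compared without withdrawing food. Not all laboratories find this, and the cause is unknown, so see it for yourself before using the other genotypes. Set group sizes from the scatter in this pilot, as five animals each is unlikely to resolve a subtle heterozygote effect.

With a clear increase, run six fed groups, giving vehicle or drug to each of the three genotypes. Without one, or if you want to study induced autophagy, add a matching set fasted during treatment. A higher dose is an unsafe substitute, because mice can die at 0.6 mg/kg.

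Any fast needs specific ethical approval. Expect roughly 20% weight loss over 48 hours, which can reach humane endpoints, and poorer tolerance in frail animals. Provide water, watch the mice closely, and pilot the briefest fast at which colchicine produces accumulation.

Put all genotypes in each instrument run and normalize LC3-II to a loading control. The 100 µg load used on conventional gels does not transfer to capillaries, so determine your linear range. For every genotype and diet, calculate:

Flux = mean LC3-II with colchicine − mean LC3-II with vehicle.

Test the genotype-by-colchicine interaction separately for each diet, then contrast the heterozygote increase with the other two. Fasted comparisons speak only to induced flux, and flat fed wild types leave basal flux undetermined. Confirm differences by counting autophagic vesicles under the electron microscope, and assay LC3 transcripts. Avoid depending on p62, which can increase in fasted muscle.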